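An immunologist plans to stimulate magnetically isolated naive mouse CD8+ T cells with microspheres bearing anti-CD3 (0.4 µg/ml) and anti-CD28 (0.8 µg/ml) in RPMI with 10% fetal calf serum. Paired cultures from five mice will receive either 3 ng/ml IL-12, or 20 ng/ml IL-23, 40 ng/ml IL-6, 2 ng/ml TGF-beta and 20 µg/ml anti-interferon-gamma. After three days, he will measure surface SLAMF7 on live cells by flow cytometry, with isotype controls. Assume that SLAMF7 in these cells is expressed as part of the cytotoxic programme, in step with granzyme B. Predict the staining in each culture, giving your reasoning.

Anti-CD3 and anti-CD28 provide the receptor and costimulatory signals that activate naive CD8+ T cells. Both cultures receive these equally, so the cytokines determine how their differentiation diverges.

IL-12 signals through STAT4 and promotes T-bet, interferon-gamma, perforin and granzyme B. Three days is enough for these cells to become cytotoxic Tc1 effectors. If SLAMF7 follows granzyme B, it should be strongly induced.

IL-6 with TGF-beta instead induces RORγt and drives the IL-17-producing Tc17 state, which IL-23 supports. TGF-beta represses granzyme B and restrains T-bet and Eomes, while neutralising interferon-gamma removes another stimulus for T-bet. These cells will be activated but only weakly cytotoxic, so they should express little SLAMF7.

Fetal calf serum also contains TGF-beta, which raises the question of whether it could suppress SLAMF7 in the IL-12 culture as well. To erase the difference, it would have to be active at a level sufficient to override IL-12. Serum TGF-beta is mostly latent, however, and CD8+ T cells readily acquire granzyme B with IL-12 in 10% serum. This background is shared by both cultures and should not obscure the effect of adding 2 ng/ml of active cytokine to one.

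**The IL-12 culture should therefore show clear surface SLAMF7 staining, with a substantial fraction of live cells above the isotype control. The culture given IL-23, IL-6, TGF-beta and anti-interferon-gamma should stain weakly or lie close to its isotype control.** Exact values will vary between mice, but both the percentage of positive cells and the median fluorescence are expected to be higher with IL-12 in each of the five pairs.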